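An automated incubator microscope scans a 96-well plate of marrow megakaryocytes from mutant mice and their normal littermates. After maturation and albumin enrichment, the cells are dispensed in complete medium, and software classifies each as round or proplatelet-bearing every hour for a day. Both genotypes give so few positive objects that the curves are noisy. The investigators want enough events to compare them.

Start from the readout, which is 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.

To enter the numerator, a cell must first mature through repeated endomitosis. That calls for three to four days in DMEM supplemented with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin.

It must then extend proplatelets, an event largely confined to G1. Complete medium continues to supply growth signals, while removing serum appears to detain cells in G1. Growth and measurement therefore need different media. Directly after enrichment, wash gently and dispense in warm, serum-free DMEM, so that more cells turn positive during the 24-hour scan. The increase occurs even without hirudin, which marrow cells ordinarily need.

The ratio also rises if round cells vanish from the denominator, so inspect viability and absolute counts.

Finally, a mutation affecting cell cycle control could be masked by arrest, so keep serum wells for both genotypes, with uniform thrombopoietin. These also test the reasoning, which has had mixed support in other laboratories. Confirm the gain in at least three independent preparations before relying on it.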